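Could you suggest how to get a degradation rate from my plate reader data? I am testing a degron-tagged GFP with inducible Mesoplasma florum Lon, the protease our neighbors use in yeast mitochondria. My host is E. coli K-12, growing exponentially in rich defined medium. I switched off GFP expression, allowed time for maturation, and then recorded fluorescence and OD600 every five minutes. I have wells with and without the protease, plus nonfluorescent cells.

A standard decay fit will do. If your neighbors use ade2 yeast, they must let adenine run out before mitochondrial mf-Lon visibly removes anything. Your host is E. coli, where the enzyme works during exponential growth, so keep your culture conditions.

Subtract the background of nonfluorescent cells at matching density. Fit the natural logarithm of total well fluorescence against time over the straight portion. Avoid dividing by OD600, which would count dilution by growth as decay. Subtract the protease-free decay constant from the constant with protease to obtain k. The degradation half-life is ln(2)/k.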